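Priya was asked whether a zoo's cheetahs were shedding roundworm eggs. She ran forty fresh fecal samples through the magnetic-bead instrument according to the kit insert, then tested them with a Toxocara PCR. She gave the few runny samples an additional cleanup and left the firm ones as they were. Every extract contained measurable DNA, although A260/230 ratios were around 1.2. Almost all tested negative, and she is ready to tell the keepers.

The keepers should wait. Measurable DNA does not guarantee amplification, and those low ratios suggest carryover. Feces from cats can inhibit PCR almost universally after direct extraction, and firmness is no guide to which samples need attention.

I would have Priya pilot a solvent wash across all consistencies. She needs a hood, chloroform-resistant tubes, and 1 mL of 2:1 chloroform:methanol per 100 mg of homogenate. After 30 seconds of shaking and 10 of vortexing, she should centrifuge for 5 minutes, remove both liquid layers, and dry every bit of solid at 40°C for 10 minutes or until the solvent is gone. The kit then runs unchanged. The solvent takes lipids but little DNA, and may recover three or four cycles.

That expectation comes from protozoal testing in domestic cats, and washing does not replace whatever disruption tough eggs need. She should compare washed and untreated aliquots, requiring known positives to amplify at least as early and a control spike to move closer to its same-run Ct in water. Extracts still more than three cycles late need dilution or repurification.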